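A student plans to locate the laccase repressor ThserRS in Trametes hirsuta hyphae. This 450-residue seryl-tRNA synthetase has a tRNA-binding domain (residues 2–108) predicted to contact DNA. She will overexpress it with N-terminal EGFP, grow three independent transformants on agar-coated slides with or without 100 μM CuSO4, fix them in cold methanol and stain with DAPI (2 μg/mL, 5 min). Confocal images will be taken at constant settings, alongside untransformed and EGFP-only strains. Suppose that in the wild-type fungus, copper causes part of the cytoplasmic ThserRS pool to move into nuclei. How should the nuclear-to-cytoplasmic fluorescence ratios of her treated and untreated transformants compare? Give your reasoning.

Let's start with what the ratio measures. We divide nuclear by cytoplasmic brightness in the same hypha, so expression level and any uniform dimming by copper or methanol cancel. The fusion is roughly 77 kDa, and about twice that as a dimer, so its distribution should mainly reflect active transport.

Could EGFP obstruct the neighbouring DNA-contacting domain? It might weaken repression, but we are measuring location. To erase the response, the tag would have to block regulated transport, or abolish DNA binding that is essential for nuclear retention. Neither follows from mere proximity, and a few promoter sites would hardly hold a visible pool anyway. Overexpression could reduce the fraction that moves, but that would usually shrink the shift without reversing it.

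What might not cancel? Copper could change autofluorescence, which adds to both compartments and distorts the ratio. It would need to rival overexpressed EGFP to dominate, which is unlikely, and we can subtract it using untransformed hyphae from each condition. The EGFP-only strain shows whether copper changes the apparent distribution of a soluble protein after fixation.

So we expect a higher nuclear-to-cytoplasmic ratio with copper in all three transformants, with more green signal over the DAPI-stained nuclei and little change in the EGFP-only ratio. Because only part of the pool moves, the cytoplasm stays fluorescent and the ratio need not exceed one.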